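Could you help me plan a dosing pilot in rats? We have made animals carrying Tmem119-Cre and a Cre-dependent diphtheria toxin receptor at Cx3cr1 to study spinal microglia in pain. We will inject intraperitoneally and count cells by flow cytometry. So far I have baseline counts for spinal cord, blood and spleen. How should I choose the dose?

Most people would increase the dose until microglia disappear, then confirm that blood and spleen look normal. That can overlook a more sensitive population elsewhere. In the equivalent mouse cross, adult lung interstitial macrophages express both drivers and are removed by roughly tenfold less toxin than it takes to reduce brain microglia. Neither that pattern nor the mouse doses can be assumed in rats, so check directly.

1. Survey both genes across rat organs by expression data or staining. Collect lung and any other site of overlap.
2. Test vehicle and a dose series extending at least tenfold below whatever reduces spinal microglia. Include toxin-treated, receptor-negative littermates.
3. Harvest cord, brain and peripheral tissues together on days 1, 3 and 7, and when pain testing is planned. Early losses can refill within a week.
4. Obtain absolute counts with rat-validated markers, separating interstitial from alveolar macrophages.

If lung cells go first, include a dose confirmed to deplete them while sparing microglia in your pain experiment. An effect there argues against microglial loss as the sole cause, though other high-dose effects remain uncontrolled.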